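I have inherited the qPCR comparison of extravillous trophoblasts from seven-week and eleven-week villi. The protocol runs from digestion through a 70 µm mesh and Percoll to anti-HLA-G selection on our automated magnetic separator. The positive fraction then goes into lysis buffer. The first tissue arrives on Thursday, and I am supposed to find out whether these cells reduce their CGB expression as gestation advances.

What else in that tube could supply CGB? Syncytiotrophoblast is full of it, and digestion breaks that layer into multinucleated pieces. They can get past mesh and gradient, and they are faintly HLA-G-positive, so I have no reason to think automation will exclude them. If younger villi happen to shed more pieces, I could mistake that for regulation. A housekeeping gene will not correct the mixture, and another magnetic pass may just collect them again.

I need a microscope stop before lysis. I will add Hoechst to an aliquot and tally a few hundred objects, noting diameters and nuclei. With the rest spread thinly in a dish, I will pick out the small cells that have one nucleus, since qPCR needs little material. The big pieces can go into their own tube as a syncytial control. After rechecking my picked cells, I will wash and lyse them.

Their CGB should fall far below that control. I have little evidence about carryover on this instrument, so I will log counts for every sample at both ages.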